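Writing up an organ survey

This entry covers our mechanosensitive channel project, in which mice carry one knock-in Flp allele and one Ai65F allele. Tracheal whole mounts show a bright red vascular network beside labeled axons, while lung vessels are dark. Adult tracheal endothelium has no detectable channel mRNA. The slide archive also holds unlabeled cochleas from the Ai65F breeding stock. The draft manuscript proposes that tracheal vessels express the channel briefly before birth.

1. Put the prenatal claim on hold. Vessels in the trachea, digestive tract and bladder can turn red from Ai65F alone, making background the likelier reading. Absent adult mRNA fits either explanation.

2. Prepare tracheas, and all other surveyed organs, from single-copy Ai65F mice lacking Flp. Use identical staining and acquisition. The archived cochleas cannot substitute, because that organ can be clean while visceral vessels glow.

3. Judge each structure separately, since axons may need Flp when adjacent vessels do not. If control vessels are red, state that their labeling was not attributed to the channel gene.

4. Reopen the prenatal hypothesis only if vascular labeling requires the driver. That remains possible, as this background is unexplained and not widely confirmed.

5. Measure coverage before describing anything as negative. In each tissue, assay single-cell transcripts regardless of color and calculate the share of transcript-positive cells that are red. A driver can mark most of them in one place and only a small minority in another, so darkness alone cannot establish absence.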